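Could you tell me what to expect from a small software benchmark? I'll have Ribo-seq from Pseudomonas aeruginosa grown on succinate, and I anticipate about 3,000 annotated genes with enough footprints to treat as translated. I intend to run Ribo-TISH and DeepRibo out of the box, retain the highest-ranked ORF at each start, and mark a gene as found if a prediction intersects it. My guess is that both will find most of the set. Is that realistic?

Ribo-TISH may look good under that rule, but expect its sensitivity to fall roughly tenfold once calls must resemble whole genes. Run this way on P. aeruginosa, it often reports short fragments within genes, and a bare intersection gives a fragment the same credit as a full-length prediction. Changing the matching rule is the most important thing you can do here.

1. Write the coding coordinates of your translated genes to a BED file with strands. Make a matching file of each caller's predictions.

2. For each caller, run `bedtools intersect -u -s -f 0.7 -r -a translated.bed -b orfs.bed | wc -l`. This requires a single prediction on the correct strand to cover at least 70% of the gene, and the gene to cover at least 70% of that prediction. Divide by the number of translated genes to get sensitivity.

3. Leave the predictions unchanged and repeat with `-f 0.01` and `-f 0.9`. Put the three sensitivities side by side.

4. Where there is a steep fall from 1% to 70%, load some genes that pass only at 1% into a genome browser. Short calls inside the gene show truncation. Calls that belong to a neighbor or run far too long are a different mismatch.

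5. If reading frame matters, require a shared stop codon on top of the overlap. It cannot stand alone, because an in-frame nested ORF of any size ends at the gene's stop. A stop-only score far above your 70% score means that calls of the wrong length are getting credit.

DeepRibo's area under the precision-recall curve should barely move across the three thresholds, but confirm that its gene counts hold steady too.

The 70% cutoff is a convention that excludes fragments without certifying exact starts. Use it for the headline sensitivity of both tools, and show the other two values alongside.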